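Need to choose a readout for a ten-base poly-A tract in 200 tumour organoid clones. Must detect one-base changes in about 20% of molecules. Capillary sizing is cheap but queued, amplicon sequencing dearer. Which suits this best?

I'd choose amplicon sequencing with unique molecular identifiers (UMIs). PCR slippage in a ten-base poly-A mimics one-base changes in both capillary traces and ordinary sequencing, and UMIs let you remove most of it.

1. Tag 20 to 50 ng DNA in two cycles with a high-fidelity polymerase, then remove the tagging primers before amplifying.
2. Aim for at least 300 UMI families per clone with five or more reads each, adjusting input to your read budget.
3. Call changes against parental DNA, after piloting 0, 10 and 20% mixtures of a known one-base variant.

If cost rules that out, capillary sizing can work at 20%, provided those mixtures separate clearly. Use a proofreading enzyme to avoid plus-A peaks, run duplicates, and compare peak height ratios with the parent. If you must use Taq, freeze products straight after cycling, since it can add a second untemplated base while plates wait, mimicking an insertion.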